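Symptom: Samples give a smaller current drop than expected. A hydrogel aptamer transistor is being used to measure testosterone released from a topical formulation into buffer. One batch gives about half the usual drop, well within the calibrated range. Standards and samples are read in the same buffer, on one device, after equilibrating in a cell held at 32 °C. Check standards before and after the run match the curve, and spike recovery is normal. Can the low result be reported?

Yes, report it. A weak response to a neutral target can mislead when calibration and measurement take place at different temperatures, because the aptamer's resting shape may change and shrink or invert the signal despite continued binding. Here everything was read at 32 °C, and the standards confirm both the direction and the size of the response. Additional temperatures would add nothing. Convert the signed change S as usual, using c = K·S/(Smax − S) with the existing fitted constants, and record that this batch released less testosterone.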